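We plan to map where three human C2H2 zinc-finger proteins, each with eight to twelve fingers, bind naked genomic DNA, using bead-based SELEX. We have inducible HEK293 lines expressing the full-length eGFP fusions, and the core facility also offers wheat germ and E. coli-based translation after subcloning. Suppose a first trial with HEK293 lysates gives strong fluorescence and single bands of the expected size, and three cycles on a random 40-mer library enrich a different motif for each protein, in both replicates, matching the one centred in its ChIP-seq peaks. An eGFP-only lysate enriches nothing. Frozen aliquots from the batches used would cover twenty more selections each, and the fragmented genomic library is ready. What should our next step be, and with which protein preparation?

The three HEK293 lysates give strong fluorescence and single bands of the expected size. Fluorescence only shows that eGFP has folded, and band size says nothing about zinc loading, so the selections are the real evidence of activity. Each protein enriched its own motif in both replicates, and that motif matches the one centred in its ChIP-seq peaks.

Enrichment reports whatever DNA stays on the beads and then amplifies, so something other than the zinc fingers could produce it. An abundant endogenous binder, sticky beads or PCR bias should give a shared motif or appear in the eGFP-only selection, and neither happened. A partner carried by one fusion could explain both its SELEX and ChIP-seq motifs, but three distinct partners surviving the washes is much less plausible than direct binding by three long finger arrays.

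Human DNA carried over in the lysate matters more with a genomic library, because its reads would map to the same genome. It lacks the library adapters, however, and should not amplify when an already adapted library is used. Residual histones or nucleic acids could compete for binding, but they did not prevent selection from random sequence. Long arrays may use only some fingers on a 40-mer, which is a reason to try genomic fragments and does not suggest defective protein.

Wheat germ or bacterial translation would remove human partners, but would cost subcloning and introduce fresh uncertainty about folding and full-length yield. Nothing observed calls for that trade. Twenty selections per protein is ample, and aliquots thawed once should behave much like the trial material.

I would go straight to genomic SELEX with the existing frozen HEK293 lysates, in duplicate and under the conditions that worked. I would carry the eGFP-only lysate through alongside them and sequence the input library, so that peaks are judged against bead background and uneven fragment representation. I am confident that this is the right preparation, although how many weaker genomic sites survive three cycles remains to be seen.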